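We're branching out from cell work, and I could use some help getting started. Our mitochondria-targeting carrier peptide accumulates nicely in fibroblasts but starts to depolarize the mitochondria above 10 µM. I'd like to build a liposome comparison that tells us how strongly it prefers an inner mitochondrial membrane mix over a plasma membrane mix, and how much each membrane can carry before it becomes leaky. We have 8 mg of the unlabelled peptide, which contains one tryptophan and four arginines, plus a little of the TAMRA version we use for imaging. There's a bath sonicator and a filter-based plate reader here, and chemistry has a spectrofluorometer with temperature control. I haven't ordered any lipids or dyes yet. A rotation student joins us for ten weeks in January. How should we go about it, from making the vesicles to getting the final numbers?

Use tryptophan titrations on chemistry's fluorometer for affinity and calcein leakage on your plate reader, then combine them to get bound peptide per lipid at leakage. Your 8 mg is plenty. Save the TAMRA version for imaging, since the dye can change binding.

- Order POPC, POPE, tetraoleoyl cardiolipin, cholesterol, calcein and Sephadex G-50 before January. Start with 40:40:20 POPC/POPE/cardiolipin for the inner membrane and 70:30 POPC/cholesterol for the plasma membrane's outer face, by moles.
- Buy or borrow a hand extruder, because bath sonication gives variable, highly curved vesicles that distort both measurements.
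- Spend weeks 1 and 2 making vesicles. Dry lipids from chloroform, apply vacuum for two hours, and hydrate to 10 mM in 10 mM HEPES, 150 mM NaCl, 1 mM EDTA, pH 7.4. Freeze and thaw five times, then extrude 21 times through 100 nm pores. Quantify by phosphate assay, allowing for cardiolipin's two phosphates and cholesterol's none.
- In weeks 3 to 5, titrate 2 µM peptide with up to 1 mM lipid in quartz at 37 °C, exciting at 280 nm and recording full spectra. Subtract vesicle blanks and correct against a parallel free tryptophan titration. Fit the change at 330 nm to an amplitude times the fraction bound, L/(Kd + L), where L is lipid concentration.
- In weeks 6 to 8, prepare vesicles in 70 mM calcein, matched for pH and osmolarity, remove free dye on Sephadex, and requantify. Incubate 50 µM lipid with 0.1 to 50 µM peptide for 30 minutes at 37 °C. Read with fluorescein filters, taking 0.1% Triton as complete release.
- Kd can vary with peptide and lipid concentration, so repeat the incubation giving 50% release with dye-free vesicles. Fit its tryptophan spectrum with two log-normal bands, one blue-shifted and one fixed to the peptide's position and width in buffer. The fixed band's amplitude, relative to the same dose in buffer, is the fraction free, and the rest is bound.

Leave the last fortnight for reaching three independent preparations. Preference is the plasma membrane Kd divided by the mitochondrial Kd, quoted at 2 µM peptide. The leakage threshold is the dose giving 50% release, times fraction bound at that dose, divided by lipid concentration. If the plasma mix barely binds or leaks, report limits.

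These vesicles lack the potential that concentrates peptide in mitochondria, so the dose needn't match your cellular 10 µM. If calcein stays trapped, try a pyranine proton leak assay, since depolarization needs only small ions to cross.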